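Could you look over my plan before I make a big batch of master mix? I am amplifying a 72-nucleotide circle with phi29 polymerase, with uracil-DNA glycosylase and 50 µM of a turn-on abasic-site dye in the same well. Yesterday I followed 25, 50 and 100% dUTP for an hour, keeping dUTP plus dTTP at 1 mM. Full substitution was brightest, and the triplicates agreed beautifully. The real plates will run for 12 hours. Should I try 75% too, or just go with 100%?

Your signal builds as the polymerase incorporates uracil, the glycosylase removes it, and dye occupies the gaps. Plentiful dUTP creates gaps quickly, so it leads for about the first 100 minutes. Over many hours, however, fractions below about 2% tend to overtake it. Your triplicates, however tight, ended before that could show.

Skip 75% and hold off on the batch. Run 0, 0.5, 1, 2, 10 and 100% dUTP at your usual 1 mM total, recording for all 12 hours. Subtract the 0% trace and choose by the last reading. Watch for low fractions still climbing after high ones level off. Should 0.5% come first, extend the series downward, then repeat the winner alongside its neighbors.

I would expect a winner near 1%. Crowded dyes probably quench each other and loosen the duplex they need to shine. Also, possible sites equal roughly the dUTP fraction times the pool consumed, so complete consumption would outstrip your dye above 5%. The mechanism is unproven and the optimum may differ for your circle, so let that plate decide.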